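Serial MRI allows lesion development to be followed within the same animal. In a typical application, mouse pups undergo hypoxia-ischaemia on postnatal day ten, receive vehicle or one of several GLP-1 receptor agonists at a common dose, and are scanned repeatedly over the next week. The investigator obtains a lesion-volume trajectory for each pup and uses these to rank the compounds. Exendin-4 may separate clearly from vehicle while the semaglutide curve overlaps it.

Scans record the net result of benefit and harm. Semaglutide can cause rapid, lasting hypoglycaemia and deaths in injured pups at a dose where exendin-4 does not, which may conceal protection however precise the imaging. Before ranking, count deaths and measure glucose in each injured group at baseline, 30 minutes, 2 hours and 24 hours. Where it drops, retest semaglutide as one 0.25 µg/g injection with 2 mg/g oral glucose, including supplemented vehicle controls. These amounts are provisional, so repeat the readings to verify correction.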